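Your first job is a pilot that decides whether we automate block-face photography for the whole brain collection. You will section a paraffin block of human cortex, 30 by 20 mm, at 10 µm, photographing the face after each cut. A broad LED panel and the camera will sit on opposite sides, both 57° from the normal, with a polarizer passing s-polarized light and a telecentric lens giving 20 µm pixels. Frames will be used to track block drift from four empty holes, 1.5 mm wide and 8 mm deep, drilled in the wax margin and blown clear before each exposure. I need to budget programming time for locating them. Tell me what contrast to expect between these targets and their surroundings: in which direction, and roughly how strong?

Under ordinary lighting, holes in white, translucent wax can show poor contrast because scattered light makes their walls glow. Here, however, the camera sits in the mirror direction of the panel, so a smooth cut face sends it an image of the source. Assuming a refractive index of 1.5, 57° is close to Brewster's angle, but that suppresses only p-polarized reflection. The selected s component reflects at about 15%, so the face should appear bright.

Light arriving at an opening finds no surface to reflect from. It strikes the wall within about 1 mm of the top and scatters or continues downward. The camera likewise sees only the upper wall, so the 8 mm depth does not make the hole black, and a reflection from the bottom is negligible. Debris could restore some brightness, but the holes are blown clear. Knife marks will spread the surface reflection, which a broad panel largely tolerates.

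The contrast is therefore reflection plus glow against glow alone. Assuming a panel subtending 0.5 steradian and a diffuse reflectance of 0.5, the glow is 0.5 × 0.5 × cos 57° divided by π, or about 4% of the panel's brightness through the same polarizer. If the walls glow similarly, the face returns about 19% and the holes 4%. A larger panel or rougher cut would narrow that gap, while a smaller panel would widen it.

The expectation is dark holes on bright wax, roughly fivefold darker, with threefold to tenfold plausible. The direction is highly likely, while the ratio is an estimate. Each hole should form an ellipse of about 75 by 41 pixels, so the budget need only cover simple thresholding and ellipse fitting. One test frame should first confirm that all four rims are acceptably sharp, since the oblique view places them at different distances from the lens.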